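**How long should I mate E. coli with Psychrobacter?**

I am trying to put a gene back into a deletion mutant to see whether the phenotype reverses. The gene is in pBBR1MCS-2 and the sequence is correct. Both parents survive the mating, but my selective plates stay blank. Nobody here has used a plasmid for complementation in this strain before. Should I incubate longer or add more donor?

**Best answer**

Look at the replicon first. Although pBBR1 has a wide host range, some Psychrobacter strains apparently cannot replicate it, and delivering more copies will not help them. Other labs have had mixed outcomes, including successful complementation, so find out which applies to you.

Get a mobilizable shuttle with a native Psychrobacter replicon, such as pPS-BR. Alternatively, add a Psychrobacter plasmid's replication gene, promoter and origin to your empty backbone without interrupting anything it needs. Avoid close relatives of your strain's own plasmids.

Mate the empty shuttle and empty pBBR1MCS-2 into your mutant in parallel, and compare transconjugants per recipient. If only the shuttle yields colonies, replication is the likely obstacle. If both plates are blank, try the donors with a known permissive host, then investigate selection, restriction and different replicons.

Restreak any colonies and recover intact plasmid. Grow them without antibiotic for the length of your assay and score what fraction stay resistant. Reclone your gene only when you have a backbone that passes.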